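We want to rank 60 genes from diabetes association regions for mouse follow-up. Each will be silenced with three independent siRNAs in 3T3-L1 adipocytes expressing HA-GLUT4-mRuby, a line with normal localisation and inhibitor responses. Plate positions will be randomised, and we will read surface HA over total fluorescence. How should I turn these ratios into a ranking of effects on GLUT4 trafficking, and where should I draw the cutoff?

Off-target effects would be most people's concern, but three independent siRNAs let you require agreement.

A ranking needs something more basic, which is that the thing measured orders your interventions as the thing of interest would. Good behaviour at rest and under drugs doesn't guarantee this for gene silencing. If a proxy merely shrank every effect, the order would survive, but if it tracks effects poorly, no statistic restores it. Your strongest candidate could land below the cutoff and never reach a mouse.

Tagged GLUT4 can fail in just this way, even at near-endogenous expression: it largely misses knockdown effects on native GLUT4, with agreement too poor to rescale. Only one construct provides direct evidence, and the explanation is open.

Postpone the cutoff until you have compared about ten regulators, including Rab10, Trarg1 and Vps45, in reporter and parental adipocytes with matched depletion. Use 0, 0.5 and 100 nM insulin for 20 minutes. Stain surface HA in one line, endogenous surface GLUT4 in the other, and transferrin receptor in both. Examine surface and total GLUT4 separately, since protein loss can cancel out of your ratio. Fit reporter-line against parental responses, each relative to non-targeting controls. Rank with the reporter only if its slope approaches one and its scatter fits replicate noise. If the receptor agrees and GLUT4 doesn't, rank in parental cells, and in either case retest important low scorers there.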